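Seeing doubled peaks in a carrier protein's NMR spectrum, a hurried reader might decide that it naturally has two shapes. Its mass, after all, is correct. But a small reference label on its flexible arm can cause the doubling, probably by settling onto the protein in two ways. A probe's effects are easily mistaken for the nature of the thing probed.

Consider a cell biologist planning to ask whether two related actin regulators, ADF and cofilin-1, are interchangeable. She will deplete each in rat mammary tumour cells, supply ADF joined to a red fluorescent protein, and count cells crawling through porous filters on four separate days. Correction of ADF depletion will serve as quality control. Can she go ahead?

She too would see her protein only with its probe attached, and her quality control, like the mass, answers a limited question. Her label may obstruct where the NMR label seems to stick, but either can pass for biology. She could wrongly declare cofilin-1 irreplaceable.

In these cells, labelled ADF can fully replace missing ADF yet fail to replace cofilin-1, while unlabelled ADF does both. Her plan therefore needs unlabelled, knockdown-resistant versions of both proteins, with the red marker made separately. She should try each in both depletions, compare protein levels by immunoblot, and believe a failed substitution only if unlabelled ADF fails too.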